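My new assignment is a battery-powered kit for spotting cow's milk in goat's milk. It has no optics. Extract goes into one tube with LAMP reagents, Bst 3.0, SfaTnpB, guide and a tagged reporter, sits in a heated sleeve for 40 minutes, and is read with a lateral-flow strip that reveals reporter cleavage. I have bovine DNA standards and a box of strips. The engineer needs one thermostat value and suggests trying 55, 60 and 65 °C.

Those are sensible values for amplification, but my strip sees only cut reporter, and the nuclease sits in the sleeve throughout. All three could make abundant DNA and read negative. SfaTnpB tolerating 55 °C by itself just gives me an upper bound. Since every activated molecule cuts again and again, I can afford amplification too weak for a gel.

So I'll try seven settings, evenly spaced from 42 to 54 °C, with roughly 1,000 copies and a blank at each, comparing strips after equal development times.

The LAMP ingredients might also hold cleavage back. I'll feed the nuclease equal portions of heat-inactivated amplicon with primers, polymerase, both or neither. If they interfere, I'll start by cutting primers to a third and the remaining LAMP reagents by about 30%.

Next come the cooler settings with standards down to a few copies per microlitre. I want the most sensitive repeatable result with negative blanks, and I'll widen the range if an end wins. Probably that means about 48 °C, but I have no evidence for strips. Before committing, I'll compare real milk extracts, including pure goat and sheep, with qPCR to catch mispriming.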